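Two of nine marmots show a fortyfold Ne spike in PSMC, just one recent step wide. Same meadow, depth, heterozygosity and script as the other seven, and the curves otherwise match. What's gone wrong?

Most likely this is a known PSMC fitting artefact, and your marmots are fine. The usual `-p "4+25*2+4+6"` forces the first four time intervals to share one size. If the population changed within that window, the fit can throw up a huge peak beside it, sometimes in only a few animals from the same population. Splitting the window can remove a spike but can also create one, perhaps because each estimate rests on less data.

1. Run all nine with `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`, leaving everything else alone. You can reuse the psmcfa files. If the spike disappears under any pattern and the older curve stays put, it is probably an artefact.
2. Check that the early intervals each have at least ten or so inferred recombinations, because finer windows can become noisy.
3. Only if it survives all three would I look at the inputs. Compare long runs of homozygosity and clusters of heterozygous calls in repeats, which genome-wide averages can hide, then mask the suspect regions and refit.

For each marmot, keep the pattern that minimises such spikes, since one that fixes these two could spoil the others. Redo the bootstraps and give the rule and each animal's pattern in your methods. The smoothest curve isn't necessarily right, so show the alternatives too. Should nothing remove the spike, treat that interval as unresolved and interpret the curves from where all nine agree. Animals from one meadow share their history at that depth of time, so I wouldn't read it as a real expansion.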